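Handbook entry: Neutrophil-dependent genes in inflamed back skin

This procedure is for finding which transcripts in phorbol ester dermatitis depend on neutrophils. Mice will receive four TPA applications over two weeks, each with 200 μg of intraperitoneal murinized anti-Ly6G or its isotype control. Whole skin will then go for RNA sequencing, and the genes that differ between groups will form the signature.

Skin RNA reflects everything the antibody changes. In TPA-treated mice, murinized anti-Ly6G virtually eliminates neutrophils but also increases blood monocytes.

1. Count both populations against inflamed isotype controls in blood and skin, gating without Ly6G. Checking only neutrophils misses the increase.
2. Use counting beads, because neutrophil loss alone inflates percentages.
3. If monocyte numbers rise, repeat with rat 1A8, which depletes less fully without detectably raising them. Verify skin depletion and steady monocytes.
4. After that repeat, keep genes that respond under both regimens, and hold the others out of the signature.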